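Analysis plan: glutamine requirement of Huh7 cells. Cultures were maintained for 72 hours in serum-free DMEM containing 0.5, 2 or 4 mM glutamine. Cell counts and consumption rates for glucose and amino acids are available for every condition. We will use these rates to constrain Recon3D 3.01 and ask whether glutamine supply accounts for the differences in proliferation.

The network will be patched before any condition is simulated. As distributed, it has no synthesis route to Rtotal, Rtotal2 or Rtotal3, the placeholder acyl groups in biomass phospholipids. Restricting it to DMEM would therefore give zero growth at every glutamine level. Retaining the default triglyceride sink would conceal the defect by importing nutrients absent from our medium.

**Boundaries.** Sinks and demands will be closed, uptake restricted to medium components and oxygen, and secretion defaults retained.

**Patch.** A reversible cytosolic reaction will convert one each of stearoyl-, palmitoyl-, oleoyl- and octadecadienoyl-CoA into four Rtotal-CoA. Two further reactions will interconvert Rtotal-CoA with Rtotal2-CoA and with Rtotal3-CoA. Equal donor proportions are assumed.

**Acceptance.** Every donor must support flux through a temporary demand, which excludes an isomer that depends on linoleate uptake. The model must produce phospholipids and biomass in DMEM, but neither ATP nor carbon with all uptake closed.

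**Comparison.** We will then maximise growth under each set of measured rates. Lipid fluxes will be reported as unvalidated.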